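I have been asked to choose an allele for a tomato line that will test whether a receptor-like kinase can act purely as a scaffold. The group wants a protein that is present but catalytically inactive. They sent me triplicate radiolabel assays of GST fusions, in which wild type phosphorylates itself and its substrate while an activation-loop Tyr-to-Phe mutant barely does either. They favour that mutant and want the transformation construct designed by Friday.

The whole plant experiment depends on this allele being inactive, and I only know that its GST fusion is. Such a mutant can be nearly dead on GST yet active on MBP, even when wild type works on both. The triplicates just repeat one construct. If the allele retains activity and rescues the plants, we will wrongly conclude that catalysis is unnecessary.

Before committing, I will ask for wild type, mutant and a catalytic-site dead control, purified in parallel with each tag, with a portion of each cleaved and cleared of tag. We need autophosphorylation and substrate rates at equal molarity, within the linear range. For each format I will calculate (mutant − dead)/(wild type − dead), using independent preparations to judge the scatter.

I will accept the allele as inactive in vitro only if that ratio stays near zero throughout. If the formats disagree, I will use the catalytic-site mutant instead. I don't know how often tags reverse a verdict, but checking costs much less than regenerating tomatoes. Friday's design will be provisional and will specify the native promoter, a null background, a wild-type rescue and a check of protein levels.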